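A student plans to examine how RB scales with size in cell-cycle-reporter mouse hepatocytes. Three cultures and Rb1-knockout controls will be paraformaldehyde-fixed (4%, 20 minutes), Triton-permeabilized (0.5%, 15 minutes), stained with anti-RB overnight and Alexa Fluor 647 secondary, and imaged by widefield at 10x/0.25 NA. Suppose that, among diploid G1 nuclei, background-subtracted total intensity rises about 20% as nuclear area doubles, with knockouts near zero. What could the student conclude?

I start from what quantitative immunofluorescence assumes. It works best on thin, adherent cells, where antibody reaches the whole nucleus and the objective collects light from its full depth. Cultured hepatocytes broadly fit that description, although they are also autofluorescent and often polyploid or binucleate.

My first concern is that large nuclei might be under-reported, making any protein look diluted. If RB concentration were constant, doubling the area would give about twice the signal at fixed thickness, or 2.8 times at fixed shape. To read only 1.2 times, the method would have to be roughly 40 to 60% less efficient in the larger nuclei. I can't see a likely source of that much bias. At 0.25 NA the depth of field is roughly 10 µm, comparable to or greater than nuclear thickness, and widefield collects modestly defocused light anyway. Overnight staining after thorough permeabilization should reach across a few micrometres, and fixing before adding Triton limits extraction. Far-red detection and near-zero knockouts also argue against an appreciable background offset.

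I also wonder whether larger area just means a flatter nucleus. To explain the result entirely, those nuclei would have to be about 40% thinner. Spreading could contribute, but I would not expect that much systematic flattening within the same cultures and cell-cycle class. It does make the exact concentration change less certain. Restricting the comparison to diploid G1 nuclei already removes the main hepatocyte complication, differing genome content.

I think the student can conclude that nuclear RB amount scales much less than proportionally with nuclear size in G1, so larger nuclei have a lower RB concentration. The fall is roughly 40% per doubling of area at constant thickness, or nearer 60% at constant shape. That supports dilution of RB with growth, though these snapshots do not show that dilution triggers S phase.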